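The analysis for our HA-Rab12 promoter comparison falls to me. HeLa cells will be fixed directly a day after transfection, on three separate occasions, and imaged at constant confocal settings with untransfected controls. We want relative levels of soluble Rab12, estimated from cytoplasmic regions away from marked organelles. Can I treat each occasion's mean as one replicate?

Autofluorescence is the obvious objection, but the untransfected cells let me subtract it. Before averaging, though, I should ask what fixation does to a protein split between membranes and solution. It holds on to the dissolved share, which can outshine the rest. For Rab12, tagged at either end, that can mean a missed Golgi pool. Anyone seeking that pool should try cold digitonin before fixing and check against unextracted cells, as labs' findings differ.

But retention misleads only when the bound share is the question. We want the soluble one, and extraction would pour it down the sink. Direct fixation stands. I'll subtract background, average the cells for each promoter within each occasion, and compare promoters using those three independent replicates.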